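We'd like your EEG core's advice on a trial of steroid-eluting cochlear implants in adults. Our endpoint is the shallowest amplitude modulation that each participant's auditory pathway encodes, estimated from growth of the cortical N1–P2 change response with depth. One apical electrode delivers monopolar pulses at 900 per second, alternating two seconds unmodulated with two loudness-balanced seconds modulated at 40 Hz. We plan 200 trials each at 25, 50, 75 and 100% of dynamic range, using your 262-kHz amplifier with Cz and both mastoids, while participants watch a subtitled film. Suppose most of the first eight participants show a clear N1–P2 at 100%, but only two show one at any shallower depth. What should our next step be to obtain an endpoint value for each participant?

Each depth takes about 13 minutes, so the series already fills nearly an hour. With perhaps 10 microvolts of background EEG, 200 trials leave around 0.7 microvolts of noise. A 3 microvolt N1–P2 at full depth would be clear, while one half that size could easily be missed. Since implant users can usually hear modulation well below 75% of their range, your pattern probably reflects the measurement floor.

More averaging is an expensive remedy, because recovering a response half as large takes four times the trials, or nearly an hour per depth. Adding steps between 75 and 100% would mostly locate where the response meets the noise. Assigning everyone 100% would leave little room for a steroid effect. Drowsiness or a residual loudness cue might contribute, but correcting them seems unlikely to supply the missing growth curves.

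However, the change response uses only the first few hundred milliseconds after each transition. You also have 400 seconds of modulation per depth, or 16,000 cycles, which should drive a 40 Hz steady-state response. That may be only a few hundred nanovolts, but noise in a narrow frequency bin should fall to tens of nanovolts. This leaves more room to follow growth at shallow depths in awake adults.

Its competitor is the implant artifact, which also contains 40 Hz and will not average away. Your pulses are 1.1 milliseconds apart, giving about 290 samples per interval. That resolves the pulse well, but a monopolar artifact's tail can fill the gap, so blanking alone may leave a false response.

I would next reanalyse these eight recordings for steady-state growth, using Cz against the contralateral mastoid, blanking the pulses and subtracting their fitted tails. Estimate each threshold where growth crosses a common amplitude criterion. Before amending the endpoint, make one check by briefly recording at neighbouring modulation frequencies, where phase should imply a delay of tens of milliseconds for a neural response and nearly zero for artifact. I am fairly confident this offers better sensitivity, but only moderately confident that artifact removal will yield a value for everyone.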